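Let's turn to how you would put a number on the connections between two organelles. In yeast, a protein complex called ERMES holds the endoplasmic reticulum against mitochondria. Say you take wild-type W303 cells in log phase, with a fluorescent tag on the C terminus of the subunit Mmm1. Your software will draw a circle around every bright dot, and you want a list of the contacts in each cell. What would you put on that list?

If you hurried and copied down every circle, you would list contacts in places with no mitochondrion. About a quarter of W303 cells with this sort of Mmm1 fusion have dots away from mitochondria, and partner subunits aren't detectable in them.

So choose your label differently. Tag Mdm12 or Mdm34 at the C terminus, at the gene's own locus, and show the mitochondria in a second colour.

Already committed to Mmm1? Then, for each condition, image about a hundred live cells with a matrix marker that reveals even tiny mitochondria. Go through whole cells in 0.2 to 0.3 micrometre steps, and read the slices individually, because flattening them invents overlap. Touching counts as associated. With essentially no strays, carry on. With strays, switch subunits and look again.

Yes, at the back? "Can we be sure that switching will fix it?"

For these cells, Mdm12 is a sound choice. In log-phase, wild-type W303 its dots stay on mitochondria with their partners, though I can't promise you'll never see an exception. Use Mdm12 with the mitochondrial marker, and count its dots as ERMES sites.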